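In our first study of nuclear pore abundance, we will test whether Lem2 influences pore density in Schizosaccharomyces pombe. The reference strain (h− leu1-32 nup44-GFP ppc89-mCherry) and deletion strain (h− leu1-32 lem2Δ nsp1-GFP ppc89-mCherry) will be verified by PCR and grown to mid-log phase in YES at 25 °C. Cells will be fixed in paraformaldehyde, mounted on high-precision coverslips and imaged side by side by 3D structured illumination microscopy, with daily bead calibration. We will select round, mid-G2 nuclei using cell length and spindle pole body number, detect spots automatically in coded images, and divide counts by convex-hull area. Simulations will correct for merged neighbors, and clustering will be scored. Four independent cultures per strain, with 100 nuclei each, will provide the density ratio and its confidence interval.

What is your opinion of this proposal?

Counting fluorescent spots works best on well-separated objects of similar brightness, so I first wonder how closely fission yeast pores fit that description. Structured illumination resolves roughly 100 to 120 nanometres laterally and roughly 300 axially, which means neighbouring pores will sometimes merge. Losing Lem2 could increase clustering and mimic a lower density. However, you already simulate merging and score clustering, so that problem should be visible and at least partly corrected.

A convex hull assumes an envelope without substantial folds, and Lem2 loss can distort nuclear membranes. Selecting round nuclei limits that error, although the conclusion will apply to that subset. Cell length and spindle pole body number should reasonably match the cell cycle stages, and shared fixation and bead calibration address preparation and optical drift.

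Comparable brightness is where I get stuck. The reference carries Nup44-GFP, while the deletion carries Nsp1-GFP. Both mark the central channel, but they are different proteins, and Nsp1 also belongs to a complex on the cytoplasmic side of the pore. Their copy numbers, background fluorescence and tolerance of tagging need not match. A brighter label would push more pores above the detection threshold, while a partly impaired fusion could alter the pores themselves. Because the marker changes together with the genotype, either effect could create or conceal an apparent Lem2 phenotype. Beads and merging simulations cannot separate those explanations, and PCR would simply confirm that the strains were built as described.

I would make one change before imaging: use the same tagged nucleoporin in both strains, most simply by deleting lem2 in the nup44-GFP ppc89-mCherry reference. I am very confident that the present comparison risks attributing a marker difference to Lem2, although I cannot predict how large that bias would be. With the marker matched, I would run the remaining plan as written and interpret the ratio as the effect of Lem2 loss on pore density in round, mid-G2 nuclei.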